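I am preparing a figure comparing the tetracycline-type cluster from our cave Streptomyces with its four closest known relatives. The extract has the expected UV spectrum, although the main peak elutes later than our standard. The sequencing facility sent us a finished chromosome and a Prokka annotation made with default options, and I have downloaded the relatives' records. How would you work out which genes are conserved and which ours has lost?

Give antiSMASH the bare chromosome sequence and let it predict the genes:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir cave_out chromosome.fasta`

The facility's annotation could mislead you because Prokka throws out coding sequences that overlap a predicted RNA, even an unconvincing tRNA running the other way. A conserved enzyme would then vanish from your figure, and enabling gene finding on the annotated file would not restore it.

Treat the relatives' DNA identically, align the clusters by protein similarity and gene order, and confirm each proposed loss with tblastn.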